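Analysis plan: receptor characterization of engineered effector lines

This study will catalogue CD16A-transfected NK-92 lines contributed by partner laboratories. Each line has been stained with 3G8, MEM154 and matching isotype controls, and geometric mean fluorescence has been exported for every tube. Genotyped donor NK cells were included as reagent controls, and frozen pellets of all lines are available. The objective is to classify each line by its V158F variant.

Conventionally, 3G8-positive, MEM154-weak cells are scored as F, but that rule can misclassify V transfectants, probably because their receptor density is far below that of primary NK cells. Correct donor results cannot exclude this error. We will therefore use 3G8 for expression and assign variants by sequencing cDNA across residues 48 and 158, with parental and no-reverse-transcriptase controls. MEM154 will count as support only if sequence-verified V and F transfectants, matched for host, culture and approximate 3G8 signal, separate reproducibly. Unsequenced lines will be reported as "residue 158 undetermined."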